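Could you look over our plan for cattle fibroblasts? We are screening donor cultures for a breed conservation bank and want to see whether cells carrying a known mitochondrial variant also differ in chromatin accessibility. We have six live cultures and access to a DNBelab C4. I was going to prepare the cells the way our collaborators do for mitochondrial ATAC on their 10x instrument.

The customary preparation fixes cells in formaldehyde, which gives poor mitochondrial recovery on C4, perhaps because crosslinked DNA amplifies badly in its droplets. Replace that step with 10 minutes on ice in 1 mL of prechilled absolute methanol. Rinse with cold PBS, permeabilize the whole cells using 0.1% NP-40, wash, and tagment. Methanol forms no crosslinks and can raise the mitochondrial share severalfold while strengthening transcription start site enrichment. Evidence is sparse and yield depends on cell type, so confirm both gains on one culture before committing all six.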